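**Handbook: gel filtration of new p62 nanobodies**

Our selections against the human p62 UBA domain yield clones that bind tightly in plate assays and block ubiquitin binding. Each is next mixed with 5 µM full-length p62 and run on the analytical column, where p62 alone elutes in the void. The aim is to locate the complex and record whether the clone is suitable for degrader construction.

1. Run wild-type p62 and assembly-defective K7A/D69A first. A UBA nanobody can shift p62 later, to near this mutant, despite leaving PB1 intact. Globular standards misplace that position because p62 is partly disordered.
2. Run nanobody alone to identify its peak. Then add 2.5, 5 and 15 µM to separate p62 samples, so that nanomolar clones reach saturation.
3. Collect from the void through free nanobody. Sampling only the void could make a good binder look inactive.
4. Run gels, prioritizing the mutant's position and just before it. Recovery of the missing p62 at full length distinguishes disassembly from precipitation or cleavage. Co-elution does not establish monomers.
5. Count large particles by negative-stain electron microscopy for independent confirmation.
6. Count puncta in nanobody-expressing cells with and without bafilomycin A1. A persistent decrease argues against faster clearance, although ubiquitin competition could contribute.
7. Assign oligomer-preserving clones to soluble targets, because disruptive clones may clear only densely clustered cargo.

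Test every clone, since disruption is documented for just one nanobody and its mechanism is unknown.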